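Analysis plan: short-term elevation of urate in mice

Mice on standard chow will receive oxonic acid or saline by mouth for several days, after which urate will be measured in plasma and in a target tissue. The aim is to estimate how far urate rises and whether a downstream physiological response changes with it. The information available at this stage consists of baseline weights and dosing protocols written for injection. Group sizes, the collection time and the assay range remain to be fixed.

Plasma urate readings arise from a balance of purine breakdown, excretion and destruction by uricase, captured at one moment. Oxonic acid may inhibit uricase only partly, so scaling from injections can predict a rise that is undetectable after gavage.

1. Set expectations only from work matching the species, strain, route, dose, duration, purine intake and sampling time. For ICR mice on standard chow given 1.5 g/kg orally twice daily for one to three days, assume a treated-to-saline ratio near one at four hours. A small or earlier rise remains possible.

2. Choose a candidate regimen. Adding 1.5 g/kg inosine to each of those doses yields only about 120 µM, the bottom of the normal human range. Alternatively, oral potassium oxonate alone at 250 mg/kg daily for seven days can raise urate in male Kunming mice fasted before sampling. That option requires checking for kidney injury and establishing the size and timing of the rise.

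3. Pilot saline and inhibitor alone, plus inosine alone and the combination if applicable. Sample at about one, two, four and eight hours to separate a missed peak from no effect. Base group sizes on this pilot.

4. If inosine is used, attribute effects to urate by comparing the combination with inhibitor alone. Check the inosine group for precursor effects.

5. Calibrate so that saline and inhibitor-only samples are quantifiable. For the combination, start with a top standard near 300 µM (1 µg/mL equals 5.95 µM), then adjust both ends.

6. Dilute plasma immediately in ice-cold 5% perchloric acid and assay within a day. Make fresh stocks at about 0.5 mg/mL, since alkaline 5 mg/mL stocks can crystallize during long refrigeration.

7. Confirm urate in the target tissue, which may not follow plasma. Expect plasma to return toward baseline one to three days after dosing ends.

These expectations rest on one laboratory per strain, and findings elsewhere are mixed, so verify them locally. Do not extend them to injection, chronic feeding, purine-rich diets or rats.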